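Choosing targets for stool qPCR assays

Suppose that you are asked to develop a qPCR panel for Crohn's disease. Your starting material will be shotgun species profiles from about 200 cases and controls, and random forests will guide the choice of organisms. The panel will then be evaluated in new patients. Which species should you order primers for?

Equally accurate gut microbiome forests can yield very different numbers of repeatedly selected species. Keeping only those above the importance knee in every split leaves fewer with SHAP than with Gini, which could starve your panel of targets.

1. Draw ten 80/20 splits, so that no single partition dictates the order.
2. Average Gini importance across 20 forests per training set to dampen random variation.
3. Rank, cut at the knee and refit, for five rounds at most. Choose the round with the top median AUC, and compare it with the unpruned model, because pruning taxa can cost accuracy.
4. List species retained ten times, at least eight times and at least once, to separate priorities from reserves.
5. Because findings vary among laboratories, score the first-round forests with SHAP too. Compare unanimous counts at each knee and at equal list lengths, and check that Gini's extras aren't merely species with many distinct values.
6. Unless step 5 argues otherwise, order primers for Gini's unanimous species and validate them in the new patients.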